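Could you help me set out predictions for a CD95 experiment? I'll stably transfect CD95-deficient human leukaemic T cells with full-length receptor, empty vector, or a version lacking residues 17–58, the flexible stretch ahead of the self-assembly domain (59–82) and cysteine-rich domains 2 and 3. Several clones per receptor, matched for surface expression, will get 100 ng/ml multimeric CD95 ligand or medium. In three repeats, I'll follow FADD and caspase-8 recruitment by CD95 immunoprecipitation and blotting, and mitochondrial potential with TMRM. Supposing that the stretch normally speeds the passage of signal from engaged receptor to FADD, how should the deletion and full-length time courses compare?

CD95 binds ligand through cysteine-rich domains 2 and 3, then recruits FADD and caspase-8, with mitochondrial depolarisation following downstream. Weaker binding could also slow this sequence, but your deletion retains both the binding site and the self-assembly domain. With matched surface expression and a substantial dose of multimeric ligand, whose avidity buffers modest affinity changes, poorer engagement is an unlikely explanation.

On your hypothesis, deletion clones should recruit FADD and caspase-8 later, giving weaker bands per precipitated receptor at early times, and their TMRM signal should fall later too. They may eventually catch up with full-length clones, so sample the first minutes closely. Empty-vector and medium controls should stay at baseline.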